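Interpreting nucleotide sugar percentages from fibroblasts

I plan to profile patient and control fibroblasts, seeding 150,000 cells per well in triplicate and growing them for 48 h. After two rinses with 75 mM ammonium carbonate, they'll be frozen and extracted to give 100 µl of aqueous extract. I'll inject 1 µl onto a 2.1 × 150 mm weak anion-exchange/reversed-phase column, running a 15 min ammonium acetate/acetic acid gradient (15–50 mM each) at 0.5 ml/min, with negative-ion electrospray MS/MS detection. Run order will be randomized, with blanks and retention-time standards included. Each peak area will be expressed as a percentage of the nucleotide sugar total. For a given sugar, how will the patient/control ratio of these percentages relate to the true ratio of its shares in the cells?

In electrospray MS/MS, each peak area is the amount of a sugar multiplied by a response factor that reflects its recovery, ionization and fragmentation. These factors differ between sugars, so 10% of the total area need not mean 10% of the molecules. When you compare the same sugar between patients and controls, however, its factor cancels, provided it is the same in both groups.

Co-eluting salts or metabolites could alter that factor by suppressing or enhancing ionization. To change your ratio, though, they would have to affect one sugar differently from the others, and do so differently in patients and controls. Suppression of all the peaks in a sample disappears when you take percentages, and suppression of one sugar in every sample cancels between groups.

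There is little reason to expect a substantial effect of that kind here. Both groups are the same cell type, seeded, grown and extracted alike. The rinses replace medium salts with a volatile buffer, and each injection contains only 1% of the extract, roughly a few thousand cells' worth, which is a light load for this column. Anion exchange also retains nucleotide sugars beyond much of the early-eluting material, while randomization keeps instrument drift from favouring either group.

The denominator is weighted by the response factors, so its cancellation is not mathematically exact, but the remainder is usually small. For example, moving five percentage points of the pool from sugars with an average response to one that responds 50% more strongly shifts the ratios by only about 2.5%.

The patient/control ratio of percentages will therefore closely approximate the true ratio of that sugar's shares. A sugar whose share is halved in patient cells will give a ratio of about 0.5, within the scatter of your replicates.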